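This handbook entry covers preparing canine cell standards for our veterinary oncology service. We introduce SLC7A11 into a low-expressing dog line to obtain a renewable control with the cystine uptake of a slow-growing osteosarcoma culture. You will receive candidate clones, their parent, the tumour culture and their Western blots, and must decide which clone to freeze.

1. Include clones with bands stronger than the tumour's. Even moderately expressed added SLC7A11 tends to transport less per unit of protein, probably because other transporters compete for its trafficking partner, SLC3A2.
2. Measure linear-range [14C]cystine uptake in all cultures together, unstressed and with erastin controls, because blots also count internal protein.
3. Divide background-corrected counts per cell by the parent's value, and freeze the clone matching the tumour, even if its band looks excessive.
4. Apply no fixed correction, since evidence comes from few tagged lines and dog cells may differ.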